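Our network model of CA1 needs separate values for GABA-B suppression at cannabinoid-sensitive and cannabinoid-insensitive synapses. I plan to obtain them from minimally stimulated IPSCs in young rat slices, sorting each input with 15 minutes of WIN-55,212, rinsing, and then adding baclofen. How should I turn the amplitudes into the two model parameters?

Shorten the sorting step first. After 15 minutes, residual WIN would bias the sensitive group's parameter, and sorting needs no steady state.

Use 1 µM for 2 minutes on submerged 300 µm slices at 32 °C, flowing at 10-12 ml/min. Look for an average dip near 40%, then allow roughly 5 minutes of antagonist-free washout. Reversibility is not widely established, so accept only inputs that stably regain baseline. Then give 10 µM baclofen for 5 minutes. For each class, average 1 − (amplitude during minutes 3-5 / recovered amplitude), counting failures.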